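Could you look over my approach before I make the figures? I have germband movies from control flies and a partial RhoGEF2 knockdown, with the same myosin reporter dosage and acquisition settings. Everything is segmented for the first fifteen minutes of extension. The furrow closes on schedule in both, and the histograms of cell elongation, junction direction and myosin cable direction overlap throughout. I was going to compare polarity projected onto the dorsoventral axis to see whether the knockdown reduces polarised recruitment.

Your overlapping histograms are what matter here. Projection causes trouble when tissues deform differently, so that myosin-rich junctions end up better aligned with the scoring axis in one genotype. That genotype then scores higher without having gained any myosin. Your junctions and cables point the same way in both groups, so go ahead with the projected score.

Set time zero at the start of extension. In each cell and frame, fit mean junction intensity to m + a·cos2θ + b·sin2θ, where θ is the angle from the anteroposterior axis. Your dorsoventral score is simply −a. Average it within each embryo, then compare the time courses with confidence intervals, counting each embryo once. Show mean junctional density too, since the knockdown could lower myosin everywhere.

You can read a lower score as weaker polarised recruitment. Reports on how much alignment matters are mixed, so check the histograms again if you later go beyond fifteen minutes. For the present window, your plan is sound.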